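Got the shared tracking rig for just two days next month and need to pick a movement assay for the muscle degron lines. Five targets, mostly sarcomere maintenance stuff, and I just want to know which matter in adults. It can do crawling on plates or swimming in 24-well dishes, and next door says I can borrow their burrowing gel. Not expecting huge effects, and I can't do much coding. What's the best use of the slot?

I'd use both days for swimming. It often exposes weakness that crawling misses, and bends per minute is an easy readout. Burrowing can be more sensitive still, but you can score that by eye another week.

Put synchronised young adults on 1 mM auxin or vehicle for about 48 hours, since sarcomere proteins can turn over slowly. Run all five lines plus the TIR1-only parent, with and without auxin, using a separately grown batch each day. Those twelve conditions fit twice on a dish, so three dishes a day gives six wells each.

Use about five worms per well in 0.5 to 1 ml M9, let them settle for five minutes, then record for a minute at 30 frames per second. Stagger loading, shuffle positions and keep the temperature steady. If time allows, record again at 30 minutes to look for fatigue.

Compare each line's auxin effect with the parent's, using well averages and checking that both days agree. Confirm depletion before calling anything negative, and try those lines in the burrowing gel.

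Before the slot, ask the owner to run one swimming video through to a spreadsheet. If their software can't count bends, the ImageJ plugin wrMTrck does it without coding. If neither copes with the videos, use crawling speed after a plate tap.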